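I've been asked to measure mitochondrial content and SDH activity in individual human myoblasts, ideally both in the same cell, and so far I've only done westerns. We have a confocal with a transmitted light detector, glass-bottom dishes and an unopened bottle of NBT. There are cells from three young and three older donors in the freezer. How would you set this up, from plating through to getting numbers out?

I'd image mitochondria live, then add NBT medium on the stage and record the same cells darkening in transmitted light. Label with matrix-targeted GFP, because even routine MitoTracker Green loading can lower SDH activity despite washing. GFP appears to leave activity intact, but check this in myoblasts by comparing labelled, imaged dishes with unlabelled ones. Pilot these starting conditions on one donor.

- Plate about 5,000 cells/cm² on collagen-coated glass two days ahead, keeping them sparse to avoid fusion. Match passages and check desmin or CD56, since fibroblast contamination varies between donors.
- Once attached, add CellLight Mitochondria-GFP at the manufacturer's dose for 24 hours, then wash. It won't label every cell, so choose evenly labelled, non-overlapping ones. Take a low-power z-stack in 0.5 µm steps at 37°C with a 40x or 63x objective. Measure network volume, since brightness depends on expression.
- Prepare fresh 50 mM phosphate buffer, pH 7.6, with 50 mM succinate, 1 mM NBT, 0.2 mM phenazine methosulfate and 1 mM sodium azide (toxic, so keep it from acids and drains). Protect it from light. Titrate succinate to saturation, as intact cells may need 80 mM.
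- Add it warm without moving the dish. If colour develops slowly or patchily, titrate in digitonin at 10 to 25 µg/mL.
- Image every 20 seconds for ten minutes with the 561 nm laser, using fixed gain and an unsaturated background. Run controls without succinate and with malonate, equimolar to succinate.

In Fiji, outline each cell and calculate absorbance as log10 of nearby background intensity divided by cell intensity. Fit the early linear slope, subtract the malonate rate and multiply by cell area for total activity. Threshold the stack for mitochondrial volume, then divide activity by that volume.

Aim for 30 cells per donor on each of three days, running young and older together. Your n is three donors per group, so compare donor means and expect to detect only large differences.

If transduction is poor, try 20 nM TMRM for 30 minutes, washed out after imaging. It needs the same unlabelled control, and older cells may load poorly because uptake depends on membrane potential. Use one label for all donors, since GFP can give larger volumes than dye. If same-cell imaging proves unreliable, stain sister dishes for TOM20. Practise the medium exchange first, since it's easy to lose your field.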